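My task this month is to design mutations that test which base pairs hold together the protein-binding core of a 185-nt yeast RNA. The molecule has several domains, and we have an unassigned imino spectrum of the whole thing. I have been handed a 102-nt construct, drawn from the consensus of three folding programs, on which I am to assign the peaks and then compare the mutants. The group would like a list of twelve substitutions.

Those mutants will only be informative if the construct pairs as the parent does. Agreement among programs does not establish that, and I could end up carefully validating a helix created by truncation.

So the ends come first. I will step inward from both sides by 10 nt at a time, counting transcription additions, and cross the primers for lopsided fragments. Every imino spectrum gets the parent's conditions. I will flag new peaks and missing core peaks, provisionally treating as core any parent signal that a shorter fragment retains.

If the 102-mer fails, I will still go shorter, since removing a leftover strand may rescue the fold. Wherever adjacent fragments bracket a change, including two failures, I will fix one end and grow the shorter by single residues, then try trimming the other end. A lone terminal nucleotide can stabilise a distant hairpin, though how commonly is unknown.

I will keep the shortest fragment with a full core and nothing new, checking its imino NOESY against the parent and testing protein binding. Assignment and the twelve substitutions follow from that.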